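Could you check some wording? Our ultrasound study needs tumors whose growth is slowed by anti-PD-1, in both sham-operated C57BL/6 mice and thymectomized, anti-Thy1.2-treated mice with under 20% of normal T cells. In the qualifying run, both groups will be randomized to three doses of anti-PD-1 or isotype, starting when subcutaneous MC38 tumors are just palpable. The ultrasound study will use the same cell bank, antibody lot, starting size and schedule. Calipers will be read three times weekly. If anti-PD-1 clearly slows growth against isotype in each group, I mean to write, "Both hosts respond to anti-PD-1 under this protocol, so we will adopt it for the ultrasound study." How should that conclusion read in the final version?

The surprising half of this result would be the response in depleted mice, since anti-PD-1 activity against MC38 ordinarily depends on T cells. Fewer than 20% of normal is not none, however, and the survivors can expand and respond to checkpoint blockade. Other immune cells might also contribute. That ambiguity would sink a claim that the effect is independent of T cells, but your sentence makes no such claim. The ultrasound study needs slowed growth, whichever cells deliver it.

Could growth appear slower without a drug effect? Just-palpable tumors are hard to measure, and some stall or regress unaided. Randomization leaves those tumors equally likely to fall in either arm, and readings three times weekly follow the rest into a size range where caliper error is unlikely to create a clear separation. Surgery and anti-Thy1.2 could themselves alter growth, but each host is compared with its own isotype control, which also accounts for injections and handling.

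The remaining concern is whether the qualifying run flatters the treatment. Very small MC38 tumors are easier to control than established ones, so success here might not carry over to a later start. You are keeping the starting size and schedule, along with the cell bank and antibody lot, so that objection does not apply. Nor do you say that the hosts respond equally, which would require a direct comparison of the two treatment effects. The words "under this protocol" already confine the claim to what was tested.

If anti-PD-1 clearly slows growth against isotype in each group, keep the sentence as written: "Both hosts respond to anti-PD-1 under this protocol, so we will adopt it for the ultrasound study." I am confident that this result would support both the statement and the decision.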